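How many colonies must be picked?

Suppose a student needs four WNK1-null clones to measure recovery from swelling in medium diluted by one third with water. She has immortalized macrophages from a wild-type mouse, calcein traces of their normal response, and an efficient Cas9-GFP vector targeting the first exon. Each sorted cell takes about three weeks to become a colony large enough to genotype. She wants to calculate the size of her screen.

She should switch to macrophages lacking ASC, NLRP3 or caspase-1 and pick about 40 colonies. Let e be the fraction of sorted cells that are null, and s their relative chance of forming colonies. Only survivors get genotyped, so the observed frequency is p = es/(es + 1 − e). With the inflammasome intact, s appears close to zero, presumably through pyroptosis, so even efficient editing yields almost nothing. Disabling it brings p to roughly 0.2, giving 40 × 0.2 = 8 expected nulls. This estimate is provisional, and her first genotypes should update it.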